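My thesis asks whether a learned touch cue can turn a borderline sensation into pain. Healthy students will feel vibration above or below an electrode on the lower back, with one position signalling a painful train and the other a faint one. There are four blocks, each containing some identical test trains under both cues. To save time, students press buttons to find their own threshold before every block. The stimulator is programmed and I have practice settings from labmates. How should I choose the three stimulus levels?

Settings like yours come from someone who controls the current and knows what is coming. At test, that person receives trains without control, in between painful ones, and the same current tends to hurt more. The increase can exceed the combined effect of aiming below threshold and dropping from five pulses to three. You might expect pain to be rare and get it about three times out of four.

Set up the levels in this order.

1. Anchor ratings at −50 for nothing felt, 0 for the start of pain and +50 for the worst pain imaginable.
2. Accompany calibration with vibration at a neutral position.
3. Ask students to adjust five pulses, each lasting 0.5 ms with 5 ms gaps, until they rate the train no higher than −5.
4. Using that current, begin with a single pulse as the faint level, seven as the painful level and no more than three as the test level.
5. Above all, pilot with automatic test trains shuffled among conditioning trials. For each cue, divide the number of test ratings above zero by the number of tests. The mean across cues should be near one half.
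6. If it is well above that, move to two pulses or calibrate to −10. These are untested options, so run another pilot and add pulses to the painful level if it has become painless.
7. Keep your recalibration between blocks, with matching test trains for the two cues. Tabulate current, average rating and proportion painful by block. Rising currents look like habituation, but they do not mean the overshoot is fading. If ratings rise too, recalibration may be overcorrecting.

Your measure of conditioning is the difference between cues within each student, since the overall rate depends on calibration as well.

This advice rests on limited evidence, mostly from young women, and sensitization may contribute alongside control and anticipation. Check the correction on your own setup.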